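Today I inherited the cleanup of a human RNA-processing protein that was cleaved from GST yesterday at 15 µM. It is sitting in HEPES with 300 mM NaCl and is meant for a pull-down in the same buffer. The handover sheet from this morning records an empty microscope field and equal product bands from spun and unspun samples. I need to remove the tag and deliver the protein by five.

Could my clarification spin cost me the product? That happens when cleavage produces stubborn condensates, like those of Edc3 or Pat1, which form below 1 µM and survive salt and glycerol. Those need arginine, ideally within an hour, before aging increases the dose. But this sample has no droplets, and the matching bands show that it stays dissolved after a night in its working buffer. There is nothing to rescue. I will spin normally, pass the supernatant over glutathione resin, collect the flow-through and measure its concentration.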